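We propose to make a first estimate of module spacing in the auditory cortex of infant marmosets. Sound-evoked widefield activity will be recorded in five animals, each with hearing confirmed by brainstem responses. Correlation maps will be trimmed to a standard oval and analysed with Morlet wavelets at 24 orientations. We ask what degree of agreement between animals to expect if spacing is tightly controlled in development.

Immature hearing might seem the main risk, but the brainstem screening covers it. My reservation is that a possibly absent pattern will be measured through the same frame every time. A best-match procedure returns an answer with or without a pattern, and where the frame is the only strong structure, the answer probably describes the frame.

I would therefore expect close agreement if your hypothesis is right, and would not be surprised by it if sound simply activates the entire oval. Uniform maps yield consistent, realistic wavelengths in analyses of ferret visual cortex. Whether your marmoset pipeline does so needs checking, since you could end up crediting development with the reproducibility of a template.

Please restate the prediction as a departure from the wavelength that the oval gives without modules. Fill each animal's analysed region with a constant correlation and apply the identical fit, using a smooth, nonperiodic decay with matched noise if the mean is subtracted. Report both wavelengths, a paired test across animals and the confidence interval of the difference. Agreement among the five should count as evidence about spacing only if the maps contain repeating patches and their estimates separate from that baseline.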